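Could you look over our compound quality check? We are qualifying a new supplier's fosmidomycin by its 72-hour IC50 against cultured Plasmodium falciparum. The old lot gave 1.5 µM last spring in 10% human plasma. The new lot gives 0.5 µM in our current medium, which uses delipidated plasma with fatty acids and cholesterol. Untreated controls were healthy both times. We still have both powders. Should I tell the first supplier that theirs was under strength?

A fosmidomycin IC50 depends on what the parasite can salvage from its medium. Just 10% plasma provides enough lipid, probably geranylgeraniol, to help sustain protein prenylation under treatment. Delipidation can therefore lower the IC50 about threefold, which would explain your whole difference. Fatty acids and cholesterol do not restore the protection, and untreated controls cannot reveal its loss.

Before complaining, test both lots together in both media. Split each donor's plasma, delipidate one portion and dialyze out the solvent. Supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Use twofold dilutions spanning sixteenfold either side of 1.5 µM for whole plasma and 0.5 µM for delipidated plasma.

If the lots agree within each medium, this assay gives no grounds for complaint. Calculate each donor's whole-to-delipidated IC50 ratio too, since threefold is only loosely established.

Tie future acceptance limits to a specified medium and a concurrent reference lot. Neither delipidated plasma nor lipid-rich albumin eliminates salvage, so you need that reference with either.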